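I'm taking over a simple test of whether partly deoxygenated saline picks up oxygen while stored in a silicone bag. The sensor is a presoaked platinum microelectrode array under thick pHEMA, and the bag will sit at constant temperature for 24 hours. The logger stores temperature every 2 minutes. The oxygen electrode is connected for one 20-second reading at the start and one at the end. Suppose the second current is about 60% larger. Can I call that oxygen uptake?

Most people would divide the final current by the first and call the increase oxygen, and here I should too. A rise that size does remind me that platinum under thick pHEMA gains roughly two thirds in signal when pulsed every 2 minutes for a day in air-saturated buffer. But that takes frequent pulsing. My 2-minute entries are only temperatures, and the electrode gets two pulses with a day's rest between them. I'll take the ratio as usual and report a value of 1.6 as about 60% more dissolved oxygen.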